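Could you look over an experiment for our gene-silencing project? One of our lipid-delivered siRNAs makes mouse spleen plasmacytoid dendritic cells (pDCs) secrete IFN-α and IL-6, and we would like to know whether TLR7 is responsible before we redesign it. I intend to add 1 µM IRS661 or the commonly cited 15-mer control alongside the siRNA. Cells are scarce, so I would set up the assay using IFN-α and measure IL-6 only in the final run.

Change the control and measure IL-6 from the start. At your dose, the 15-mer can make marrow-derived mouse pDCs release both cytokines on its own, and it can enhance their IL-6 response to polyU. Agonist-induced IFN-α may hardly shift, so your pilot could approve a control that later exaggerates TLR7's contribution. The evidence is limited, and splenic cells need their own check.

1. Obtain a scrambled IRS661, preferably one already tested. It should be a fully phosphorothioated 20-mer with the same base composition, but no 5′ inhibitory motif, CpG or guanine run.
2. Add vehicle, scramble or IRS661, with each oligo at 1 µM, to cells receiving medium, lipid alone or lipid with siRNA. Keep the siRNA-free wells even if cells are short, since they expose stimulation by the oligo.
3. Read both cytokines everywhere, using several independent preparations. The scramble should induce nothing alone and leave the siRNA response unchanged. Replace it if it activates, and reduce both oligo doses if it suppresses.
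4. Subtract the unstimulated vehicle background and compare 1 − (IRS661 / vehicle) with 1 − (IRS661 / scramble). Resolve any mismatch before redesigning your siRNA.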